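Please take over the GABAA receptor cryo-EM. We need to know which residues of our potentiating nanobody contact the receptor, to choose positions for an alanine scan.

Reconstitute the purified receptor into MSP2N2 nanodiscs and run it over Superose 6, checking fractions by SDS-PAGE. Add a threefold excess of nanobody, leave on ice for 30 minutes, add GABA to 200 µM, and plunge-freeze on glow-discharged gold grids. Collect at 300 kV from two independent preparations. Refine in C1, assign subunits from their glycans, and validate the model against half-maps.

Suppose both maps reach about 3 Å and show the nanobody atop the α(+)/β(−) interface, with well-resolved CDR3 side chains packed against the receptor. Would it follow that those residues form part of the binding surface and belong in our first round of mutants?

The inference depends on whether the density represents specific binding at a correctly identified interface. Occupancy is the first possible weakness. Assuming a receptor concentration of roughly 1 to 5 µM, a threefold excess leaves micromolar nanobody free even if each pentamer has two sites. That is well above a typical nanomolar dissociation constant, and binding should take seconds to minutes, even on ice. Weaker binding could leave sites empty, but that would blur the nanobody, whereas you are supposing resolved side chains.

GABA at 200 µM exceeds its binding sites by roughly twentyfold or more, so depletion is unlikely. Desensitisation is faster than ordinary grid preparation, however, so the maps may well show a desensitised receptor. That limits what they say about how potentiation works, but contacts seen in that state are still contacts, and those are what you need for choosing mutants.

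Misalignment around the nearly fivefold axis could place the nanobody on the wrong subunits. Refinement in C1 avoids imposed averaging, while the distinctive glycans, including those in the vestibule on the α subunits, establish identity independently of the nanobody. Distortion by the nanodisc would chiefly affect the membrane helices, several nanometres from this site. An accidental contact formed during freezing is also unlikely to give the same ordered packing in two preparations.

At about 3 Å, individual hydrogen bonds and waters remain uncertain, and a good overall resolution can conceal a poorly defined periphery. Here the CDR3 side chains themselves are well resolved, which should fix the sequence register and show which ones face the receptor. Half-map validation guards against overfitting. Some contacting residues will contribute little binding energy, and other loops may contribute too, but measuring those contributions is the purpose of the scan.

Yes, I would treat those residues as part of the binding surface and put them in the first round, with the workflow unchanged. Given the maps you describe, I am confident that the risk of a misleading assignment is low.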